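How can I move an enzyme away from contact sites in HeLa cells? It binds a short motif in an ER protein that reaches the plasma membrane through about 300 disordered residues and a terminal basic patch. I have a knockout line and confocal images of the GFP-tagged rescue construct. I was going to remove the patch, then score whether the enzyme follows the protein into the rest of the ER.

A long disordered linker may behave well only while both ends are held. Yeast Ist2 without its plasma-membrane-binding end mislocalizes and appears to aggregate, even at native-promoter expression, and a substitute anchor rescues it. Your deletion could likewise destroy useful protein, which you might mistake for an effect of relocation.

Try grafting just the enzyme-binding motif onto a well-behaved ER resident, facing the cytosol. The idea is untested, so pilot several spacers, starting around 20 to 40 residues. Keep the deletion for comparison. A prenylated version tests whether the basic patch is replaceable, but should return the enzyme to contacts.

In your knockout, image each construct alongside the full-length protein and an ER marker. Look for a network and nuclear ring, and redesign if faint signal or stray puncta recur. Then test recruitment against a motif mutant, and assay function separately.

This rests on microscopy of one yeast tether, and findings vary between labs. Your protein may tolerate a free linker, so find out by imaging first.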